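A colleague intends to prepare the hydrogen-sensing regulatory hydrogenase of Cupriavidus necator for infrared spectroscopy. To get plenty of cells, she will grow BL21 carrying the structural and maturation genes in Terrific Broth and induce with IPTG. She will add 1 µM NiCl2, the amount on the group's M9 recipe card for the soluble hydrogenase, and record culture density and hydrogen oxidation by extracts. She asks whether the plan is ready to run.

The induction is reasonable, since IPTG yields active regulatory hydrogenase, but the nickel figure needs testing. One micromolar is enough for the soluble enzyme in M9 autoinduction, where 25–100 µM adds nothing or reduces activity. She is changing the enzyme, the medium and the induction, so that figure may leave her sample short of active protein.

Nor should she simply switch to 100 µM. The regulatory enzyme does gain activity up to that level, but this is known in mineral medium, with little replication and no 1 µM comparison. Outcomes differ across labs for unexplained reasons, and a rich broth needs its own check.

She should set up three IPTG-induced Terrific Broth cultures at each of 0, 1, 25, 100 and 500 µM NiCl2, then compare extract specific activity and final optical density. Poor activity throughout would call for checking induction, iron, harvest and lysis, and trying the permease HoxN1 with the doses retested.

The large preparation should wait for that series, then use the lowest concentration that combines full activity with acceptable growth.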